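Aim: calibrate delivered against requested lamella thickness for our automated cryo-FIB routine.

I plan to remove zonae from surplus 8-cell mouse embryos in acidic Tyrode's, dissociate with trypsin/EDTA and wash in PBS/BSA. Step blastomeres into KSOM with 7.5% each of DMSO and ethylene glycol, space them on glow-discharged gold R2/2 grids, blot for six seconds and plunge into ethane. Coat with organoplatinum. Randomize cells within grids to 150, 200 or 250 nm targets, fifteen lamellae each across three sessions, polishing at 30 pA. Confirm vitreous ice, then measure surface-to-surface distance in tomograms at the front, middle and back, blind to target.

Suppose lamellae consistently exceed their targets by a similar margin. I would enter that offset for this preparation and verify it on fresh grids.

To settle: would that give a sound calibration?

The size of the cells is the first consideration. An eight-cell mouse blastomere is roughly 35 to 40 µm across, well beyond the depth that plunging reliably vitrifies in ordinary medium. Here, however, the cells are isolated, blotted and loaded with 15% total permeating cryoprotectant, which substantially lowers the cooling rate required. Vitreous ice is also confirmed before measurement, so incomplete vitrification would mainly reduce yield without silently entering the calibration.

Tall cells require more milling and can promote curtaining or taper, while cryoprotected cytoplasm may mill differently from other specimens. Organoplatinum protects the leading edge, 30 pA is a suitably gentle polishing current, and measurements at the front, middle and back reveal any wedge. Restricting the offset to this preparation avoids assuming that it transfers to other materials.

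The measurement itself could add apparent thickness. A projection through an inclined lamella overestimates it, but a tomogram shows both surfaces and allows their true separation to be measured. The missing wedge blurs those surfaces, although the boundaries of dense cytoplasm should be locatable much more finely than the 50 nm target spacing. Water deposited after polishing could also add a similar margin at every target. However, frost and substantial featureless ice layers are usually distinguishable from cytoplasm, and a thin, reproducible residue forms part of what this workflow delivers to the microscope.

A constant correction would be inappropriate if the error grew with requested thickness or changed between sessions. Three targets across three sessions can expose either behaviour, and allocation within grids separates target effects from grid quality. A consistently similar excess therefore supports an additive correction, which the fresh grids then test independently.

The calibration is likely to be sound for this preparation over 150 to 250 nm, with lost lamellae a greater risk than a misleading offset. Go ahead as planned, entering the offset and verifying it on fresh grids.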